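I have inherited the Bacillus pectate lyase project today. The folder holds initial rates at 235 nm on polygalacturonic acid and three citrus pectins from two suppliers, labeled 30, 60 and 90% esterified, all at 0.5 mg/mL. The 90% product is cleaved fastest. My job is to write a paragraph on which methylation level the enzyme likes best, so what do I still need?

These are separately manufactured products, so their chain lengths may differ, and length can predict rate better than methylation. My winner could simply be fragmented. I'll measure each product's actual methylation and get its number-average molecular weight by size-exclusion chromatography. Four substrates won't support regression, so I'll compare only those of similar size, buying more if necessary.

I also have just one concentration. Methylation often moves Km far more than Vmax, so the ranking could vanish or flip elsewhere. I'll fit saturation curves on the matched pectins over 0.01–2 mg/mL and compare Km and Vmax/Km before writing.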